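Removing a whole agent cannot tell me which of its properties mattered. In malaria parasites, a candidate gene activator is attached to the DNA-binding protein TetR. A drug that dislodges the pair silences the reporter, apparently vindicating the candidate. Yet TetR alone can somehow drive expression.

Flies teach me something similar. Making extra protein in their clock cells can redistribute daily activity compared with parental strains, but irrelevant proteins can too, possibly because production itself is taxing.

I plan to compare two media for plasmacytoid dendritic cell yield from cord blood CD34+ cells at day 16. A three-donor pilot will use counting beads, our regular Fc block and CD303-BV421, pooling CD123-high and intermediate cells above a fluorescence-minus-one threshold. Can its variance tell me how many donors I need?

My threshold comes from withholding the entire antibody, so recognition gets credit for all binding. Its Fc portion, like TetR, may contribute independently. Intermediate cells can stain largely nonspecifically, probably through CD64, despite a conventional block. I would size the experiment around inflated yields, and extra donors would help no more than extra flies.

Blocking therefore comes first. Human IgG plus commercial Fc blocker nearly clears that staining and spares the high population. I'll test titrated IgG with TruStain FcX against our block, starting with 2.5 µL each in 50 µL for 15 minutes at room temperature, then staining unwashed. I'll calculate donor numbers from yields of CD123-high cells that remain CD303-positive.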